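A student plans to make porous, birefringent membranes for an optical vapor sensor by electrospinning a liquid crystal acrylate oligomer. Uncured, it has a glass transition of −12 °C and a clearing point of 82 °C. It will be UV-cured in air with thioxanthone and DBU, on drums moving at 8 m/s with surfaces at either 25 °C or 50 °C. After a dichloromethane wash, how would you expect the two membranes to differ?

Model answer. The obvious concern, that the hotter drum will melt the liquid crystal phase, is eased because the oligomer clears more than 30 degrees higher, though initiators and residual solvent can narrow that margin, so the mixture should be checked. What matters is that two processes begin together in the fresh deposit, one erasing its structure and the other locking it in. Heat accelerates both, so knowing that a warm liquid flows faster doesn't tell us how far it will flow before it sets.

In these membranes, the erasing is done by fiber fusion, which closes pores, and by mesogen relaxation, which lowers birefringence. The locking is done solely by crosslinking, since both drums are far above the glass transition. A student who considered viscosity alone would choose 25 °C, and risk a merged, undercured membrane that partly dissolves in the wash.

Generic activation energies can't reliably say which process gains more. That has to come from experience with this chemistry, which is sparse but favors warmth. Expect the 50 °C membrane to have better-defined fibers and better alignment, by an amount that can't be predicted. Faster propagation, more mobile chain ends and weaker oxygen inhibition probably bring gelation forward, although quicker drying may contribute.

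The student should start at 50 °C, without treating it as an optimum, and keep the 25 °C run as a control. Since shape and order can fail separately, each washed membrane needs both electron microscopy and polarized microscopy.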